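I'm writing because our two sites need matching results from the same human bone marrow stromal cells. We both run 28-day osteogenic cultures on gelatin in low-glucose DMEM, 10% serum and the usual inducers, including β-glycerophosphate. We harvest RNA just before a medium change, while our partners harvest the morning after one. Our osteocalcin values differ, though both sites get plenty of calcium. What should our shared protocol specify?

Specify 3 mM sodium phosphate in place of β-glycerophosphate at both sites. Bring four parts 0.3 M dibasic solution to pH 7.4 with about one part 0.3 M monobasic, filter it, and add 10 mL per litre of medium.

At present, you sample after days of phosphate release, and your partners sample soon after it has been washed away. Osteocalcin responds to phosphate, so this could explain the disagreement. Matching harvest times is sensible, but release would still vary by donor and stage. Share a twice-weekly feeding schedule, and include induced RNA controls with no phosphate added.

Compare deposit composition as well. Following washing and fixation in Tris-buffered saline, scrape layers into 1 M hydrochloric acid for 48 hours at 37 °C. Assay the cleared extract for calcium (o-cresolphthalein complexone) and phosphate (malachite green). Exchange both values and their molar quotient. Anything markedly beneath 1.63 suggests precipitate, regardless of infrared appearance.

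Published experience is sparse and inconsistent, so have each site verify steady medium phosphate across a feeding interval before committing.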